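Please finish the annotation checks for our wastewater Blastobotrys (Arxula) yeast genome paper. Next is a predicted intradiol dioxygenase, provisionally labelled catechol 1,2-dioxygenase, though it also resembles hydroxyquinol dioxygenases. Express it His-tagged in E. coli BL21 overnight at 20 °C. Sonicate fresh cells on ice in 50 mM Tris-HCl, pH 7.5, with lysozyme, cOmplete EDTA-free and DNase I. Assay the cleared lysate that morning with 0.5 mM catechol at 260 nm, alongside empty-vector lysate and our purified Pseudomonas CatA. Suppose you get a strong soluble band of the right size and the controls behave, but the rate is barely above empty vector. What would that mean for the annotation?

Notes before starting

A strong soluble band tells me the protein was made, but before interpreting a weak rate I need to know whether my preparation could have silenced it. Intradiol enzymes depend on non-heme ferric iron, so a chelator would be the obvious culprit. The cocktail is EDTA-free, but that excludes only one compound from a proprietary mixture designed to inhibit enzymes. Would either control tell me if it harmed mine? The empty vector has no dioxygenase activity to lose, and purified CatA is a bacterial protein that never went through this lysis. Both could behave perfectly while the yeast enzyme was suppressed.

That shows the buffer is untested, and reasoning takes me no further. It has been found experimentally that cOmplete EDTA-free can almost abolish the activity of a yeast catechol 1,2-dioxygenase. The evidence is narrow and the responsible ingredient unknown, but there is a real risk that a correctly labelled gene would give just this result.

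I would call the result inconclusive and leave the label provisional. I'd split a fresh pellet, lyse it with and without the cocktail, and assay both promptly without freezing, since storage can also destroy activity. Clear catechol turnover on omitting the cocktail would support the annotation. Only if that lysate were also inactive would I turn to iron loading, the tag or hydroxyquinol.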